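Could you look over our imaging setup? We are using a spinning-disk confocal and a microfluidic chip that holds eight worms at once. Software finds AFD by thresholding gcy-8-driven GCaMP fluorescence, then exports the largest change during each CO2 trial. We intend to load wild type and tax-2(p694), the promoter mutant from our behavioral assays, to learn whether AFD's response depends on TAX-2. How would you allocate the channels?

Reserve channels on every chip for a third genotype, the null tax-2(ot25), carrying the same GCaMP. A behavioral phenotype cannot certify p694 as null in AFD. The late CO2 rise is exaggerated in p694 and lost in ot25, while some response persists in both.

Next, revisit your threshold. The gcy-8 promoter is weaker without tax-2, so your software may silently skip null cells. Keep faint worms during crossing, confirm alleles by sequencing, and locate cells manually if needed. Measure resting brightness and lengthen exposure for the null, with unsaturated wild-type controls at the same settings.

Run 10–20 worms per genotype over several days, giving 3% CO2 in 21% O2 for three minutes, plus mock switches.

Your exported maximum mostly captures the removal spike. Instead, calculate (F − F0)/F0 from background-subtracted fluorescence for the early dip, late rise and spike separately. Take F0 before onset for the first two and just before removal for the third, setting windows from wild-type GCaMP traces. Accept a missing phase only when a normal one would exceed the dim cells' noise.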